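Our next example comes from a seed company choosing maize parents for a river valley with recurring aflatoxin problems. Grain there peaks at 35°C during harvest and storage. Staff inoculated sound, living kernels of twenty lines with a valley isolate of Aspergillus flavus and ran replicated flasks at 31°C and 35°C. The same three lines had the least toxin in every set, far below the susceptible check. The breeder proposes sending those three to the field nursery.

Should we trust her ranking? Remember when a kernel assay flatters a line. It happens when we measure only at 31°C and then send the crop somewhere hotter. Four more degrees can strip away the kernel's protection while the fungus remains productive, and our winner ends up as contaminated as susceptible maize.

Now look at her incubators. One was already at 35°C, the valley's peak, and her three choices held up there. She can read the ranking at face value and move on to field testing, just as she proposed.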